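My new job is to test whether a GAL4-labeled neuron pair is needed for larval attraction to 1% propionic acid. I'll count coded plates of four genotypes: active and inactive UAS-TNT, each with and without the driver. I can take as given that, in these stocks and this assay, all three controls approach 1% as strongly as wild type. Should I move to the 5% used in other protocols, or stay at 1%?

Counting bias needn't detain me, since the plates are coded. The silencer does come in its own strain, though, and a strain that performs badly by itself can imitate a successful manipulation. Active UAS-TNT can apparently do that to odor attraction, which is why inactive TNT isn't enough, and why testing sometimes moves to 5%.

That move is useful only if driverless active larvae are impaired at the original dose. Mine respond normally there, so 1% already meets the requirement. Changing it would also change the question, since a stronger odor may use different pathways.

I'll stay at 1% and run the four genotypes together as planned, with about 20 plates of 50 larvae each. I'll call the pair necessary at that concentration if silenced larvae fall below both driver with inactive TNT and active TNT alone.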